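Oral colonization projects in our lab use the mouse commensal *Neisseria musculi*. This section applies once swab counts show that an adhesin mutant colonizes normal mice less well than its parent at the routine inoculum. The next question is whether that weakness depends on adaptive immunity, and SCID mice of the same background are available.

Test more than one dose in SCID mice before interpreting equal counts.

1. Pilot both strains at the routine inoculum and at least one tenfold dilution. Permissive animals can let a defective strain catch up, mimicking immune rescue. This effect is thinly documented, so check it here.

2. Select a dose giving separation and dependable, readily measured parent colonization, because failure of both strains is uninformative.

3. Repeat with around ten fresh animals per group, including a complemented mutant to verify the gene's involvement. Record all doses, even if none separates the strains.

4. Match doses across hosts when quantifying immunity, since dose can itself alter the gap. Subtract mean log10 mutant counts from mean log10 parent counts and test the strain-by-host interaction. Undetectable mutants give lower bounds.

5. Swab normal mice around day three and measure antibodies later, to help distinguish failed establishment from later clearance.

A SCID defect demonstrates a role beyond adaptive immunity without ruling out evasion. Claim immune dependence only when equivalence holds near the parent's minimum colonizing dose and the defect in normal mice appears with adaptive responses.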